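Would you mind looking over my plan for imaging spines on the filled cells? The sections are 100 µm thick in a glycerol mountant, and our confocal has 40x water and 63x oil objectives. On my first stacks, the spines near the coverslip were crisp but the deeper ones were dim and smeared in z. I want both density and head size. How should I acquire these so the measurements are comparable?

Use the 63x oil and measure only dendrites in a fixed shallow band, roughly 5 to 25 µm into the tissue. The smearing is mostly spherical aberration from refractive index mismatch, which extra laser power won't fix. Glycerol mountant is usually closer to oil than to water, and the higher aperture helps with small heads.

- Use number 1.5 coverslips, with the section lying directly against the glass.
- Set the pinhole to 1 Airy unit, pixels to about 60 to 70 nm and z steps to 0.15 to 0.2 µm.
- Keep settings constant and avoid saturating the heads or the shaft.
- Choose flat-running segments of 20 to 50 µm, matched for branch type and distance from the soma, and deconvolve them identically.

Count spines in 3D, blind to group. For head size, use integrated intensity normalised to the adjacent shaft, since many heads are near the resolution limit. Treat the animal as your replicate, and plot both measures against depth, narrowing the band if either drifts.

If you need the full thickness, borrow a glycerol objective with a correction collar, or remount in a medium near index 1.52 after checking on a spare section that your label survives. Mounting between two coverslips also lets you image from both faces.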